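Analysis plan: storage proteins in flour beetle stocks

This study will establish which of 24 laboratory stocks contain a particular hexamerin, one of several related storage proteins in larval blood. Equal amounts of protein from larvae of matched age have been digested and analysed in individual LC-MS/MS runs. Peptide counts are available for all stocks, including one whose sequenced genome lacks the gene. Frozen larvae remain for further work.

Calls will rest on coverage and abundance together. Stocks without the gene may produce several apparently unique peptides, making a two-peptide criterion too generous and a zero-peptide definition of absence too strict.

Only peptides matching this hexamerin alone will be mapped to the mature protein. Coverage will equal 100 × residues covered in one stock / residues covered in any stock. We will plot it against the mean count of non-overlapping exclusive peptides spanning that region, using the sequenced negative to gauge background.

Thresholds will lie in the gap between groups. Stocks with nearly full coverage and consistently high counts will be scored present, those with fragmentary traces probably absent, and others unresolved. A continuum will be reported as abundance. An abundant hexamerin expected in every stock will control for loading and run quality.

Because error rates are unestablished and low expression can mimic gene loss, representative stocks will be sequenced.

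Any tandem mass tag follow-up will instead use intensities relative to same-batch negatives, confirmed independently, since negative channels can show almost complete coverage.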